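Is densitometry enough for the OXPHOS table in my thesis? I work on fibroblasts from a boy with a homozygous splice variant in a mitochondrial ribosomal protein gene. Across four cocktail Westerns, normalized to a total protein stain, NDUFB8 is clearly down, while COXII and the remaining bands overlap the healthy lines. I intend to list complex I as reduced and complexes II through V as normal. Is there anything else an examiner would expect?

An examiner should challenge the complex IV entry. COXII, also called MT-CO2, seems a safe reporter because the mitoribosome synthesizes it. Nevertheless, it can be present in normal amounts when complex IV is deficient, even in very severe disease. More repeats of that blot cannot exclude a combined defect.

The essential additions are a COX4 blot and enzyme measurements. COX4 is nuclear-encoded and can be depleted while COXII is preserved. Run it on a duplicate membrane, because its roughly 17 kDa band crowds NDUFB8. Stay with your total protein stain, even if the antibody is sold as a loading control. Have respiratory chain activities measured however that blot turns out.

Then fill in the table by these rules:

- Complex IV is deficient if its activity falls below the testing laboratory's reference range.
- Its abundance is reduced if either marker, or its subunits collectively, repeatedly fall below the control range.
- It is unaffected in these cells if activity and several subunits are all normal.
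- It is undetermined if normal COXII is all you have.

Should funds allow, add whole-cell proteomics with several healthy lines. Graph log2(patient/control mean) for all subunits, sorted by complex and ribosomal subunit. Shared downward shifts can uncover subtle complex III involvement, whereas complex II should stay level.

To show that the gene is responsible, introduce wild-type cDNA or a control vector into both patient and healthy cells. Work out the patient/control ratio for each vector, and look for improvement confined to the cDNA. Rescue may be incomplete, so include maximal respiration and spare capacity.

In your discussion, acknowledge that the evidence for misleading COXII is sparse and that it does fall in some mitoribosomal disorders. Avoid treating its preservation as a sign of a mild allele or intact translation. You would need pulse labeling to assess translation, and muscle could be worse affected than your cultures.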